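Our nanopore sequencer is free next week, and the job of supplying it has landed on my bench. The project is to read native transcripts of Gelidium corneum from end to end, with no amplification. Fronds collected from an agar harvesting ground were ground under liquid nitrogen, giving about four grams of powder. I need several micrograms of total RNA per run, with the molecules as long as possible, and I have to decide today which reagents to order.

Without amplification, I cannot make up for poor recovery, and broken molecules will give partial reads. The extraction chemistry is therefore my biggest decision.

My reflex with so much agar would be CTAB and lithium chloride, to avoid blocking a column. Lineage is the better guide, though. That chemistry suits brown seaweeds, whose phenolics and alginate seem to overwhelm silica columns. In agar reds, the greater dangers are probably active RNases and losses during a long precipitation. Guanidine followed by a column should give me roughly four times as much RNA or more, usually in better condition. I see no reason to order phenol or a special high-polysaccharide kit.

This is what I will do for each 150–200 mg portion.

1. I will add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA before the powder thaws, and vortex for one minute.
2. I will clear the lysate at 15,000 g for five minutes at room temperature.
3. I will combine the clear supernatant with one volume of absolute ethanol, load a silica RNA column and spin at 8,000 g for one minute.
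4. Using the same spin, I will wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol.
5. I will dry the column at 13,000 g for five minutes and elute in 20 µL of water.
6. I will treat the RNA with DNase and clean it up for library preparation.

Something like 10 µg per portion is a fair hope, but the evidence covers few species and season may matter. I will run three portions first and require a 28S/18S ratio of 1.0 or higher, since a big yield can still be degraded. Absorbance ratios should sit near 2, although I will distrust them below about 80 ng/µL.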